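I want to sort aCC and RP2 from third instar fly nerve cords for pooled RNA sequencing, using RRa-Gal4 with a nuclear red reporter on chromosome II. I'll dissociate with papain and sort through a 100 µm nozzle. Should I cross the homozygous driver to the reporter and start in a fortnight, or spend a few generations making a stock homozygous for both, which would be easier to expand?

Best answer: Either way, you're letting fluorescence define a whole population. A label can be reliable in the cells it marks while omitting many others, whose contribution then vanishes. In mouse hearts just after a heart attack, an activation reporter yields mostly genuine activated fibroblasts but misses most of them, probably because it comes on late.

Your sort could likewise look clean and contain almost no RP2. You would then call RP2's distinctive transcripts absent from the pair, and rerunning the sorted cells to check purity wouldn't warn you.

I'd build the stock. With the RRa-Gal4 driver-GFP chromosome, third instars carrying one copy can show only aCC, which supplies muscle 1. Those carrying two also show RP2, which supplies muscles 2, 9 and 10. Your quick cross leaves just one driver copy. Other labs' observations are mixed, and your reporter may be more sensitive, so this needs checking. Image intact third instar cords from both genotypes at your rearing temperature, and record how many hemisegments have a red RP2 nucleus posterior to aCC. Sort from the homozygotes once both cells show up, and accept the outcross only if it passes the same test.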